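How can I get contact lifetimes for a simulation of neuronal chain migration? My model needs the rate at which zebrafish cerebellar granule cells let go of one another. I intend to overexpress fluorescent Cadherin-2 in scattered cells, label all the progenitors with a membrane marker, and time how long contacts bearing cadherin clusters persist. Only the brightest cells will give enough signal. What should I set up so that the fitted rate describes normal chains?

Each lifetime will come from a cell making a large amount of your construct, so anything the construct does to that cell ends up in your rate. Simply cutting out the adhesive region won't protect you. With the tail still attached, that design is a dominant negative, and bright granule cells fail to enter chains. Tagged full-length protein is also reported to arrest them, though the evidence is slight.

Remove EC2 through EC4 and substitute mCherry for the cytoplasmic tail, leaving everything else. Bright granule cells carrying this version travel with their neighbors. Neither change is known to be enough by itself.

Before fitting anything, film bright and non-expressing cells side by side and compare departure, chain formation and direction. Include the dominant negative to see what disruption looks like. Matching speeds aren't enough, because cells that lose Cadherin-2 can wander alone at normal speed.

The reporter associates with tagged full-length cadherin, but its clusters aren't established to match native ones. So time the contacts from your membrane channel, and fit the rate only once the bright cells pass the comparison.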